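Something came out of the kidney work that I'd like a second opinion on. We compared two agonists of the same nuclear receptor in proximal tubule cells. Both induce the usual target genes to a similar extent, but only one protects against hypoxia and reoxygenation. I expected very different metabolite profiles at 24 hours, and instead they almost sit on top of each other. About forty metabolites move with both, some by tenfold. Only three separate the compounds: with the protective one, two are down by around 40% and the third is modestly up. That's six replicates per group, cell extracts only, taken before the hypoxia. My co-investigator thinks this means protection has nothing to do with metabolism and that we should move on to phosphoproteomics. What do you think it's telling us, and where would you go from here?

I think it's telling you that the forty shared changes reflect receptor activation and aren't sufficient for protection, which leaves three good leads. Specificity to the protective agonist counts for more than size or direction, so I wouldn't abandon metabolism yet. A 40% drop could even mean that cells are exporting a protective signal, though consumption or reduced synthesis may well explain it.

1. Confirm the three in independent cultures with a targeted assay and standards, since a few hits can arise by chance. Prioritize any for which the nonprotective agonist resembles vehicle. See whether they share a pathway: two down and one up could mean an inhibited enzyme, with its substrate accumulating.
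2. In the same experiment, collect cells and medium before hypoxia, at its end, and about 5 and 30 minutes into reoxygenation. The decisive difference may be secreted or appear only under stress. Integrate all three in the raw medium data without an intensity threshold, since dilution can hide them. A rise there suggests export, provided cells aren't leaking. Include succinate, lactate, adenine nucleotides and glutathione, and quench hypoxic samples without letting them reoxygenate.
3. Test causality in both directions. Add each of the three, including the two that fall, across doses before hypoxia, alone and alongside the nonprotective agonist. Also restore the two depleted metabolites alongside the protective agonist, checking that cellular levels recover, in case depletion itself protects. Lost or gained protection would justify isotope tracing and enzyme knockdown.
4. Knock down the receptor. If protection survives, look for a second target. Cotreatment is a quick companion test, as the nonprotective agonist in excess should compete away protection mediated by the same site.

If the three don't replicate and the profiles still match under stress, phosphoproteomics is reasonable, although I'd choose RNA-seq first if protection needs the receptor. Freeze parallel pellets with phosphatase inhibitors now so either decision is easy.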